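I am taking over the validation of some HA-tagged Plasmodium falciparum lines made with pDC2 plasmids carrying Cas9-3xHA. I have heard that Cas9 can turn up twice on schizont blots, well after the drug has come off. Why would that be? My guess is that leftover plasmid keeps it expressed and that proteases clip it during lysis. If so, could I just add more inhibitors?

I should separate the effect from my story about it. Parasites recovered after five days of selection can go on making Cas9, and anti-HA then detects bands near 168 and 95 kDa. Both appear when nothing else in the cell carries HA, so both come from the construct.

The upper one fits intact Cas9. The lower one may be a breakdown product, but the parasite could also make it as a shorter protein. Nothing there places the damage in my lysis tube, and extra inhibitors would not remove something already present in the cell. As for leftover plasmid, the reason expression continues is simply unknown.

Fortunately, I can assign bands without a mechanism. The parent won't be enough, because it lacks Cas9 and makes both bands look like products of my edit. I will run it alongside a line with the same Cas9 and no other HA, and image the full membrane to confirm that line's 168 kDa band. I will accept only bands that neither control shows and that, where the tag is floxed, vanish on PCR-confirmed excision.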